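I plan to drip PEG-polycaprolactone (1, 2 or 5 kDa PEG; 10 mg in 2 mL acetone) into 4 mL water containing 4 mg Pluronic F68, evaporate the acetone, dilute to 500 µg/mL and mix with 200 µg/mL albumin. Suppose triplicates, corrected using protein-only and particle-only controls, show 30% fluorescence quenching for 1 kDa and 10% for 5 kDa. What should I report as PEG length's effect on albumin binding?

Let's first work out what reaches the cuvette. Evaporation removes acetone but leaves the Pluronic, so 500 µg/mL of polymer brings 200 µg/mL of F68. That is about 24 µM, against roughly 3 µM albumin at the stated concentrations. If we assume 100 nm particles, we have roughly 0.03 m² of surface per mL. At about 1 mg/m², coating it takes only 30 µg of F68, so we have several times enough.

Will it stick? A dense PEG brush would exclude much of it, but F68 is present while the particles form, and its hydrophobic block can anchor on exposed polycaprolactone. The 1 kDa particles probably offer the most access. Each F68 also carries two PEG arms of roughly 3.3 kDa, longer than two of the three chains we are comparing. Even partial coverage could therefore change those surfaces substantially and unequally. We would expect this to narrow the true difference, though we cannot calculate by how much.

Now let's compare the quenching with the binding capacity. An albumin monolayer at roughly 2 mg/m² would hold about 60 µg/mL, or 30% of our protein. To lose 30% of the fluorescence, we would need nearly full coverage with almost complete quenching, which is implausible on PEG-coated polyester. Meanwhile, an average attenuation of only about 0.15 absorbance units at the excitation and emission wavelengths could give the same loss. These suspensions could readily scatter that much ultraviolet light, depending on particle size, and separate protein-only and particle-only controls do not correct for it.

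We should report 30% versus 10% apparent quenching for these F68-containing formulations, without claiming that longer PEG cuts binding threefold. Less binding with longer PEG is plausible, but these data do not isolate it. To do that, we should prepare particles without F68, or remove it and measure the residue, check their sizes, and measure bound albumin per unit area after separating it from free protein.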